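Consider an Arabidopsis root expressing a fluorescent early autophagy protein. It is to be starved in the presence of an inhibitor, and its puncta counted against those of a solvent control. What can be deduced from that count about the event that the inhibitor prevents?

A punctum registers only where fluorescence rises above its surroundings. Write total protein as T = V + H + S, where V is in visible puncta, H is sedimentable but forms no visible spot, and S is soluble. Counting reflects only V, so a fall could mean more S, more H or less T.

H cannot be assumed negligible. In starved roots exposed to phenylarsine oxide, tagged ATG5 forms far fewer puncta while its pellet signal rises and its total stays constant.

We therefore need the other terms from identically treated tissue. Blotting cleared lysate estimates T. After 20 minutes at 137,000 × g, the supernatant estimates S and the pellet roughly V + H. Since H could include aggregates or nonspecifically bound protein, claim membrane association only for signal that requires starvation and is released, with a membrane marker, by 1% Triton X-100. No term describes ATG8 lipidation, which consequently needs its own assay.

The decision follows. If puncta and pellet both shrink at fixed T, infer impaired recruitment or retention. If they part ways, state both with the lipidation result and assign no step.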